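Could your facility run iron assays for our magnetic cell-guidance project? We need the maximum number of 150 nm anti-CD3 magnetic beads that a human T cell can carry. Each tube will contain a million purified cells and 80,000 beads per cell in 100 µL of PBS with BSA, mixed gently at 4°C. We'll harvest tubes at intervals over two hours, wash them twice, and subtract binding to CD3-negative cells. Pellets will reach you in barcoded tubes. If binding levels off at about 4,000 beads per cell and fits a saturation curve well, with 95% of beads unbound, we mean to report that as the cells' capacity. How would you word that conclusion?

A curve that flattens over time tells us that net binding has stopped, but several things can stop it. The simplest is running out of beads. Do the 76,000 left per cell really rule that out? They do only if they bind as well as those already taken. Antibody number and orientation vary from bead to bead, and the cells select the most reactive first. If about one in twenty binds well, you would get your plateau, your excellent fit and your apparent excess with plenty of surface still vacant. Waiting longer would barely help, but a new supply would.

Your curve cannot say whether this is happening or how far short you would fall. That part was found experimentally: with beads like these, the first plateau tends to be around half the eventual load, or somewhat less. It rests on few products, and the cause is unconfirmed. A second helping of beads would quickly show whether yours behave this way.

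I would write: "Binding reached an apparent single-incubation plateau of approximately 4,000 beads per cell; capacity may be considerably higher." Then send us pellets from successive rounds with fresh beads until the count stops climbing, with matching CD3-negative tubes because background also accumulates.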